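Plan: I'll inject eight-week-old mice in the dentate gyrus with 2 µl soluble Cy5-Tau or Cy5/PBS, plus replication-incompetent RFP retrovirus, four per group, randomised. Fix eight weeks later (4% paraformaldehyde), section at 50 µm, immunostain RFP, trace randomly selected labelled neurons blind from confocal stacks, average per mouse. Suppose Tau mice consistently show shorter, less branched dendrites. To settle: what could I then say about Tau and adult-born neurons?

The retrovirus labels only cells dividing around the time of injection, and it cannot spread afterwards. Could the Tau group's neurons simply be younger, and so smaller? That would require labelling weeks later in one group, but both receive virus on the same schedule and the particles remain infectious only briefly. Some labelled progenitors will divide again, yet most labelled neurons in both groups will be close to eight weeks old, well beyond the main dendritic growth of the first three to four weeks. If Tau holds cells of that age in an immature form, that is itself an effect of Tau.

Random selection and blind tracing protect the comparison, and averaging per mouse gives the correct n of four. The size of the effect will be imprecise, but a consistent difference is interpretable.

I could say that soluble Tau exposure in the dentate gyrus leaves adult-born granule neurons with shorter, less branched dendrites at eight weeks than age-matched control neurons, whether by limiting growth or by causing later retraction.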